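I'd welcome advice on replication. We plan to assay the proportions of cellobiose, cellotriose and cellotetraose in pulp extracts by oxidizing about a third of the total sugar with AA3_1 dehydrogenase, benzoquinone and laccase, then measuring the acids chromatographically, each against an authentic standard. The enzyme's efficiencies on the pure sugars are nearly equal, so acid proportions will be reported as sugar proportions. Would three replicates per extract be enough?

Detector bias is what reviewers usually query, and your individual standards deal with it. Replication matters less than your use of a partial reaction as a representative sample of a mixture. That works only if every component reacts to the same extent, which tests on isolated components cannot assure. Repeats would simply reproduce any bias.

An AA3_1 enzyme can draw cellotetraose from a mixture fastest even when its separate constants and time courses look alike. The evidence is limited to one enzyme and the cause is unknown, but such behavior would make your extracts seem richer in long chains than they are.

Before fixing the replicate number, test equal consumption directly instead of inferring it from the efficiencies. Prepare a known equimolar mixture in your extract matrix, in triplicate, with the assay's own sugar, enzyme and acceptor levels. Measure all three sugars and all three acids before, at and after one-third conversion. If their fractional conversions agree, use the scatter to choose your replication. If they diverge, take the assay to verified complete oxidation, and estimate the replicates needed from that version.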